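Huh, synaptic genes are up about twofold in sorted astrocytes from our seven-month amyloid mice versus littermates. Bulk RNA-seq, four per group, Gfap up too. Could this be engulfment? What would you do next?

It could be, but my first bet is neuronal material carried through the sort. Synaptic fragments contain mRNA, cling to astrocyte processes and can pass as DAPI-negative singlets, and damaged amyloid tissue may shed more of them. When the baseline is low, a little extra debris gives you twofold. Higher Gfap supports reactivity but doesn't establish engulfment.

I'd start with the data you have. Plot the genes per mouse, checking that one sample or sort day isn't driving the result, and compare their abundance with whole cortex. A broad rise in Snap25, Syt1, Camk2a and Rbfox3 suggests neuronal carryover, especially if Pecam1, Mbp or Cx3cr1 rises too. If you sorted on ACSA-2, reopen the sort files, because intermediate-staining events bring neuronal and endothelial RNA even after CD45, CD11b and O1 exclusion. Check whether their share of collected events tracks genotype or your synaptic genes. A bias towards transcripts found in neuronal processes fits either attached or swallowed synapses. If the hits are mainly genes such as Sparcl1, Gpc4 or Thbs1, you may be seeing the astrocytes' own regulation of synapses. Check Megf10 and Mertk too, though unchanged expression wouldn't exclude engulfment.

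The most useful experiment is imaging sections, ideally from tissue you've already fixed. Stain for Homer1 or VGLUT1, LAMP2 and an astrocyte fill such as S100B, since GFAP misses the fine processes. Quantify synaptic material inside astrocyte lysosomes in 3D, normalised to astrocyte volume, near plaques, away from plaques and in littermates. I'd start with five or six mice per group, scored blind, with mouse as the replicate. Include Iba1 in a parallel stain, and beware that dystrophic neurites are packed with lysosomal and presynaptic proteins, so they can easily look engulfed.

If you sort again, add debris removal, a nuclear dye and tight singlet gates. With ACSA-2, collect only the high population in both groups, using the intermediate events' distinct scatter to place the boundary. Amyloid might dim real astrocytes, so check both fractions by qPCR first. A good carryover control is to dissociate reporter-labelled wild-type tissue together with unlabelled amyloid tissue, then see whether the labelled astrocytes acquire more neuronal RNA than when mixed with unlabelled wild-type tissue.

More synaptic protein inside astrocyte lysosomes would justify pursuing engulfment, although slower degradation could also explain it. If imaging is negative, use RNAscope on two or three top hits to see which cells contain them.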